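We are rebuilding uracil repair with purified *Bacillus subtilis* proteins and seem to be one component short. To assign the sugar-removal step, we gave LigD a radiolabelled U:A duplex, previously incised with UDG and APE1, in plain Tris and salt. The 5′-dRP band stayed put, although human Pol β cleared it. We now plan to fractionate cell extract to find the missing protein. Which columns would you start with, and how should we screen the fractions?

Repeat the LigD reaction with about 0.6 mM MnCl₂ and 10 µM dTTP before you fractionate anything. Your incised DNA lacks one nucleotide, and LigD must have that position filled before dRP release becomes detectable. Your buffer permitted cleavage but prevented the preceding synthesis, which Pol β does not need. You may already own the missing protein.

Keep excess EDTA out, and include parallel tubes with no nucleotide and with 10 µM UTP, as the ribonucleotide favours sealing. Use 60 nM LigD and 0.5–1 nM 3′-labelled DNA at 30°C for 30 minutes. Follow with 100 mM fresh NaBH₄ on ice and a 20% urea gel.

Add up the 5′-phosphate, adenylated and ligated bands, then divide by that total plus surviving dRP. Enzyme-free lanes let you discount uncut DNA and spontaneous loss. Verify on unreduced material that the sealed strand withstands alkali.

If release appears with nucleotide, try the reconstitution with LigD. If you still need to fractionate, screen with manganese and nucleotide present so that you do not miss similar enzymes.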